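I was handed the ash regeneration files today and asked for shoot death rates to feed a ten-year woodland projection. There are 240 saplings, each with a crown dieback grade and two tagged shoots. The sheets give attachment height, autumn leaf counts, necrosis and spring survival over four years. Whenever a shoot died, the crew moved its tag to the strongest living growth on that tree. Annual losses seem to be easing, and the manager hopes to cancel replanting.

A quick average could project a recovery that comes only from moving the tags. As crowns die, the strongest growth is often a collar sprout, and very vigorous sprouts can have far less necrosis and mortality than branch shoots on susceptible trees.

I need the sprout fraction, f, for each year, since pooled mortality = (1 − f) × ordinary mortality + f × sprout mortality. If f has climbed to a third and sprouts rarely die, losses would appear a third lower with no improvement in the branches.

I will identify basal shoots from attachment height and provisionally class anything above 20 leaves as very vigorous. That boundary has little evidence behind it, so I will graph both outcomes by leaf number and origin within plots and years.

The projection gets ordinary-shoot rates for each crown grade, with deaths from girdling below the annual growth treated as missing. Vigorous shoots get their own table and a sensitivity run, without assuming they stay healthy for a decade. I will also ask the crew to use ordinary branch shoots as replacements.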